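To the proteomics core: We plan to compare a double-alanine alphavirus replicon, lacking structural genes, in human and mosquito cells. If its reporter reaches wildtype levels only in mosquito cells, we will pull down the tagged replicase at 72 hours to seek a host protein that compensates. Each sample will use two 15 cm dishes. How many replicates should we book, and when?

Before we set dates, notice that your material will have multiplied for three days between being identified and being analysed. During such growth, a fitter minority can become the majority while the label stays the same. Cancer researchers meet this when they inject a line enriched for invasive cells into mice, and leftover parental-like cells produce nearly all the tumours.

Your transcript corresponds to their inoculum, and the amplified RNA to their tumours. If RNA encoding the original residues wins, we would be purifying ordinary replicase in search of a rescue that never happened. More replicates would only raise the bill.

This is a real risk with double-alanine replicons. Mosquito cells can hold a mixture at 48 hours and almost pure wildtype at 72, while mammalian cells retain the mutant, so a defect in both hosts appears confined to one. Please run a pilot first. Sequence across the substitutions in the input and in DNase-treated RNA from 24, 48 and 72 hours, including a control without reverse transcriptase. Read the traces themselves, since consensus calls hide mixtures. If the alanines remain, check the whole replicon for compensatory changes. Once sequence is stable and early kinetics match wildtype, book four replicates per condition and save RNA from each.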